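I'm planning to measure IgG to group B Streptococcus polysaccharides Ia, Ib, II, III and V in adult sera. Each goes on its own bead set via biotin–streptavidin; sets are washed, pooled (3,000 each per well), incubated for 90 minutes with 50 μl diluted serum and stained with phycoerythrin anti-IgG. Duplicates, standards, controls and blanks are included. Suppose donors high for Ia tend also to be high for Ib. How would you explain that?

It helps to consider what multiplex bead assays were developed on, which was largely distinct protein analytes. They rely on each capture reagent staying on its bead, on the beads barely depleting the sample, and on the targets being antigenically separate. Your polysaccharides probably meet the first two conditions, but Ia and Ib only partly meet the third.

Could antigen move between beads? A substantial transfer would create a correlation, but biotin–streptavidin dissociates very slowly, each polymer is usually held at several points, and you wash before pooling. Exchange over 90 minutes should be negligible and would have no reason to favour Ia and Ib. Competition is also unlikely to explain it. Three thousand beads carry little antigen, and any depletion of shared antibodies would lower signals rather than make both high.

Antibody against streptavidin or the beads could raise both readings, but it would raise II, III and V as well. That matters if the same donors are high across the panel, and beads without polysaccharide would identify them. It doesn't explain a selective Ia–Ib pairing.

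The antigens themselves offer a better explanation. Ia and Ib have the same sugars and nearly identical repeating units, differing in the side-chain linkage of galactose to N-acetylglucosamine, which is β1–4 in Ia and β1–3 in Ib. Many antibodies distinguish them, but some can bind both.

I would therefore read the correlation as a real property of the sera, most likely reflecting partly cross-reactive IgG, with a possible contribution from exposure to both types. It should persist if you run the bead sets separately. To separate those contributions, preincubate several double-positive sera with free Ia or Ib, using an unrelated polysaccharide as a control. Inhibition of both signals indicates shared antibodies, whereas inhibition of only the matching signal indicates separate populations. The correlation alone doesn't establish cross-protection.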